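A neutralization panel is meant to tell you which HIV strains an antibody acts on. Conventionally, a strain counts once inhibition reaches 50%. Some antibodies, however, plateau below that on many strains, and their real activity gets recorded as resistance. A cutoff suited to familiar cases erases a whole class of others, as you discover by looking at the full curves.

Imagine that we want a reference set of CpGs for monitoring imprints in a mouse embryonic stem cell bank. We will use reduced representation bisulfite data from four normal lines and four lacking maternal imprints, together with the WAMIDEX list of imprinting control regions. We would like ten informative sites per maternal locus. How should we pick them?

An interval's edge is also a cutoff, drawn along the chromosome. Useful CpGs beyond it would be written off like those strains, and we might abandon a perfectly measurable locus.

Catalogued intervals can fragment or clip the true region. Unlike an inhibition threshold, though, they shouldn't all be relaxed equally, because padding brings in nonimprinted DNA. View each locus with its gaps and 1–2 kb flanks. Merge or extend only along runs that are about half-methylated in normal lines and severely depleted in the others. Confirm important additions in independent lines, and pick your ten from the revised intervals.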